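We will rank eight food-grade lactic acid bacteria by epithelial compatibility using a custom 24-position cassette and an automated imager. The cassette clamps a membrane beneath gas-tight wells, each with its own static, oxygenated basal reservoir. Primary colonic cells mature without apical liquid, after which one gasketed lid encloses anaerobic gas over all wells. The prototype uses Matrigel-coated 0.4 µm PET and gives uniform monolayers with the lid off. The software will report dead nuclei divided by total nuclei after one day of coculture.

Before screening, we will replace the membrane with 8 µm PET carrying an anchored, dried collagen I film. The cassette creates the same anaerobic air-liquid interface as a plugged insert, where standard membranes can lose most cells even with probiotics. Rankings would then reflect a failing support. Large pores without the film would prevent confluence.

We will activate the PET with plasma, aminosilane, and glutaraldehyde. Each 12 mm circle will receive 200 µL of neutralized 1 mg/mL collagen, gelled for 30 minutes at 37 °C and dried for at least 5 hours at 40 °C. Rinsing, disinfection, and 1% Matrigel will follow.

This support has little validation and none in our cassette. Every donor will therefore complete a sealed, inoculated pilot on old and new membranes, with apical oxygen verified below 1%.

Strains will be ranked by intact area divided by total culture area, relative to sterile composite wells from the same donor. The imager will tile entire wells. Nuclear ratios will be secondary because they can stay normal as cells detach.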